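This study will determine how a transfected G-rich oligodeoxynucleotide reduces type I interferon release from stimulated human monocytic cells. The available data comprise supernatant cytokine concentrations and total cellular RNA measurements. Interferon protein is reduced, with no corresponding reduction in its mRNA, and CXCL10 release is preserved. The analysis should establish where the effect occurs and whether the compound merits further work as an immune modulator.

The primary outcomes will be global and transcript-specific translation. CXCL10 release will not serve as a health control, because it can persist through a shutdown that silences interferon. Viability will be measured separately.

The main contrast will be stimulus plus oligonucleotide versus stimulus plus an equal mass of a control bearing thymines instead of terminal guanines. Untreated cells will provide the baseline.

Cultures will receive 100 µg/ml cycloheximide approximately eight hours after transfection. Cytosolic lysates will be fractionated on 10–50% sucrose, and reduced polysome absorbance at 254 nm will be interpreted as global repression.

Four fractions will each receive equal foreign RNA before extraction and RT-qPCR. Recovery-corrected abundance will be calculated as 2^(Ct_spike − Ct_target) and expressed as a proportion of each transcript's gradient total. A lighter IFNB1 distribution accompanied by a heavier CXCL10 distribution will be classified as selective escape.

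Normal profiles will redirect the work toward secretion, protein stability and assay interference. If translation and viability both decline, no causal order will be claimed, since that relationship remains unresolved.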